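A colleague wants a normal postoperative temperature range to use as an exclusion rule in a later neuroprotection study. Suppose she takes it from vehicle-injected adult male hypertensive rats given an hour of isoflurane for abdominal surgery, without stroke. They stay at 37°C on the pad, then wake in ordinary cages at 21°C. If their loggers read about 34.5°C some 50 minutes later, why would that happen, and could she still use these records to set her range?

A normal temperature on the operating pad does not guarantee a normal temperature in recovery. Rats like these can cool by 2–3°C within about an hour of waking in unwarmed cages, with no active drug involved. The reason is less certain than the fall itself. Anesthesia probably leaves temperature regulation impaired for a while, but the surgery or injection may play a part.

A range built from these records would accept hypothermia as normal. Since cooling protects the brain, that could confound her later study, and she cannot assume that stroke fever would compensate, because the effect of stroke on the dip isn't established.

She should repeat the recordings with each rat caged alone, half over a 37°C mat, for six hours. She should log from waking, note the air temperature, and first check four to six rats, including some with stroke. Any reading below about 36°C calls for adjusted warming and another check, while one above about 38.5°C calls for less heat and a search for fever. She should set her range from the warmed animals only.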